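Can a routine tool worsen a mutant's fate? The fly line 109-30-Gal4 switches on genes in ovarian cells, but its insertion also impairs the gene *sickie*. Carriers survive, yet essentially none reach adulthood when combined with one lethal *sickie* allele. A trusted stock's weakness can stay invisible until it meets another.

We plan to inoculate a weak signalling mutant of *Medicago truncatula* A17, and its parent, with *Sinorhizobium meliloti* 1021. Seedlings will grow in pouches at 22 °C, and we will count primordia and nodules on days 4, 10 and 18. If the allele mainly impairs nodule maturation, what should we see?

Here too, a standard stock is assumed to contribute nothing to the defect.

| Flies | Plants |
|---|---|
| Impaired driver | 1021, a mediocre partner for A17 |
| Second allele | Weak mutation |
| Viable carriers | Punctual wild type |

You might expect timely primordia, but they could lag by days, wrongly suggesting an initiation defect. That possibility rests on one allele, and its mechanism is unknown.

The stage at which a weak allele seems to fail can depend on the rhizobium, even when wild type looks normal. Inoculate both genotypes with 1021 and, separately, the highly compatible *S. medicae* WSM419, at equal density. Count primordia, white nodules and pink nodules, comparing genotypes within each strain. Credit the allele with defects common to both, and call the others strain-dependent.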